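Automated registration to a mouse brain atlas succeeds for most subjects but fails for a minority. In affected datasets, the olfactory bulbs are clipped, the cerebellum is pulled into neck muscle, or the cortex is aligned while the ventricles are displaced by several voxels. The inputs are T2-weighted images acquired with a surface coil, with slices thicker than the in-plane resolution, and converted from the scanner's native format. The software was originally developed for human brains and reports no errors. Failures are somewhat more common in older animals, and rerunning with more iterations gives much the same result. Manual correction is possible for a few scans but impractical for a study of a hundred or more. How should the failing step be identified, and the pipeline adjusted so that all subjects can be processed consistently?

The likeliest failing step is brain extraction, thrown off by surface coil shading and human-sized defaults. Clipped bulbs and cerebellum pulled into muscle both suggest bad masks, which more iterations cannot fix. Take five failures and five successes, and overlay each intermediate output to find the first error. If a hand-corrected mask rescues a failure, you have confirmed the cause.

1. Check orientation and voxel sizes after conversion, and confirm the bulbs were actually covered. If the software assumes human dimensions, scale the headers tenfold for images and atlas alike.
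2. Apply N4 bias correction before masking, then repeat it within the mask.
3. Use a rodent tool such as RATS, or propagate masks from several corrected scans. Match the atlas's coverage of the bulbs and brainstem.
4. Align by center of mass, then run rigid, affine and nonlinear stages. ANTs with mutual information followed by SyN with cross-correlation is a good default. Resample only once, since the slices are thick.
5. If ventricles remain displaced despite good masks, age-related enlargement is likely. Build a study template spanning all ages and register that to the atlas.

Rerun everyone with the same settings, review outline overlays, and flag outlying mask volumes and Jacobians. Check that exclusions don't cluster by age or group. If failures persist, switch to a rodent pipeline such as AIDAmri.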